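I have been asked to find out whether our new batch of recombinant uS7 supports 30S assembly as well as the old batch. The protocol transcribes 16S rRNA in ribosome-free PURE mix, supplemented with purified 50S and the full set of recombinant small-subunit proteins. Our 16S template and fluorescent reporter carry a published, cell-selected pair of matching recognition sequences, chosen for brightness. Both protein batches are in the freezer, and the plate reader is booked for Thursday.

Could anything besides the new subunits light up this reporter? That becomes a concern when native 30S shares the tube, for example to synthesize a ribosomal protein. Native subunits can read a published orthogonal Shine–Dalgarno sequence at anywhere from undetectable levels to about 10% of normal expression. In that setting I would test the reporter against them first and, if it leaked, consider complementing both the standard site and its partner in 16S.

But this mix starts without ribosomes, and we add only 50S. Every small-subunit protein arrives purified. There is no native 30S to exclude, so a redesign would gain me nothing and could cost signal. I will keep the bright pair and do the ordinary comparison.

1. I will measure both uS7 stocks by the same protein assay, so that a concentration error does not pass for a difference in quality.

2. I will prepare one master mix with 0.3 µM 50S, 20 nM 16S template, 2 nM reporter template and 0.5 µM of each small-subunit protein other than uS7, including bS1.

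3. I will split it into replicate wells receiving old uS7 at 0.5 µM, new uS7 at 0.5 µM, or storage buffer alone. The buffer wells will show how much the signal depends on uS7.

4. I will include my routine blank without the 16S template. These pairs behave differently between labs, so I want to see for myself that the old batch rises well above it.

5. I will record fluorescence for four hours at 37 °C, subtract the blank, and divide the new batch's output by the old batch's.

If both clearly exceed the buffer wells and agree within replicate scatter, I will approve the new batch for use at this concentration.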